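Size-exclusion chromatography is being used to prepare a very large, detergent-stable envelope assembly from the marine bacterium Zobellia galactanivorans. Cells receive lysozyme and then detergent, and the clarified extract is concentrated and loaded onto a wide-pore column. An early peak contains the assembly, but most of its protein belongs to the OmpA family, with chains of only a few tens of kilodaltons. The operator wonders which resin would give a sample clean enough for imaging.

Elution depends on particle size. Small proteins eluting early must therefore belong to something larger. These proteins bind peptidoglycan, which intact cells partly shield from lysozyme, so surviving fragments could link them into target-sized particles. Changing resin would leave those links intact.

It follows that digestion should come after exposure. Extract with detergent, clarify and ultracentrifuge. Incubate the resuspended pellet for 15 minutes at 37 °C in detergent buffer containing 0.5 mg/mL lysozyme and 5 mM EDTA, then ultracentrifuge again and load the redissolved pellet. This mechanism is inferred, so compare early peaks from both procedures using one culture.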